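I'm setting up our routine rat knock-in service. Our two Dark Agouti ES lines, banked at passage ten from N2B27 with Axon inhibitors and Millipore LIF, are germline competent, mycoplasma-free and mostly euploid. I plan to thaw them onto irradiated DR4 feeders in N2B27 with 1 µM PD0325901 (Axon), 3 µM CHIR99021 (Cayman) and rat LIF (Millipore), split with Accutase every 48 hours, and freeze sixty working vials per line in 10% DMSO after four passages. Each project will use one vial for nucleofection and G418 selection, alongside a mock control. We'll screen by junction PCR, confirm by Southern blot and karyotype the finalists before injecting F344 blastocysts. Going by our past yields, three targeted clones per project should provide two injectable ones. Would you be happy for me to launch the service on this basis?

The cells that must eventually reach the germline will pass through thawing, expansion, refreezing and clonal selection, whereas their credentials describe the passage-ten stock. Much of that route is sound. DR4 feeders tolerate G418, the mock control checks killing, and Southern blotting should catch incorrect or additional integrations. Frequent Accutase passaging suits rat ES cells, and albino F344 hosts allow Dark Agouti contribution to be seen in the coat.

One input does change along the way. The original bank was grown with Axon inhibitors, while the working bank will receive Cayman CHIR99021. The nominal molecule is identical, and nothing stated shows that the new product is inferior. However, preparations can differ in effective concentration, salt form and impurities, and rat ES cells tolerate a fairly narrow range of GSK3 inhibition. Too little weakens self-renewal, while too much promotes differentiation. Either could remove normal cells and favour abnormal variants that still form convincing colonies.

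Four passages is a short exposure, but all sixty vials per line would inherit its outcome, and selection would extend it. Rat ES cells can also drift chromosomally during expansion even in unchanged medium. Karyotyping finalists should keep grossly abnormal clones out of blastocysts, but it would reveal a compromised bank only after weeks of targeting work. The expectation of two injectable clones from three comes from earlier cultures and leaves little margin, since clones from the same bank can all fail for a shared reason.

The remaining risk is that an untested working bank yields fewer usable clones than promised across every project. Harm from the supplier change is possible rather than probable, but it is cheap to avoid and expensive to discover late. Launch is reasonable after two precautions. First, retain Axon CHIR99021 for banking and targeting. Second, thaw one working vial per line and confirm that its euploid fraction matches the original stock before accepting projects. With those conditions met, past yields become a reasonably trustworthy guide.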